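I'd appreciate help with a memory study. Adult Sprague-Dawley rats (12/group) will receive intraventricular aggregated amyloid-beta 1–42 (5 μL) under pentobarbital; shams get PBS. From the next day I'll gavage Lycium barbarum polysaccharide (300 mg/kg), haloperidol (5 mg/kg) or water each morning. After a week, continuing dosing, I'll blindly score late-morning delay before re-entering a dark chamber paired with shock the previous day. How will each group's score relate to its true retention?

Step-through latency measures memory only if the rats are similarly able and inclined to move. A rat that remembers the shock stays out of the dark chamber, but so does one that cannot readily start walking.

That matters greatly for haloperidol. A dose of 5 mg/kg is well above what is needed for substantial dopamine D2 blockade in rats, and even orally it should cause marked hypoactivity and catalepsy lasting hours. Late-morning testing falls within that period, and a week of dosing is unlikely to produce enough tolerance to remove it. Since a forgetful rat may normally enter within tens of seconds, immobility could easily carry its score to the cutoff. Training also takes place under the drug, potentially altering entry, shock experience and learning. Blinded scoring corrects none of this.

The other groups are much less exposed to this problem. Pentobarbital will have cleared after a week, and shams share the surgery. The polysaccharide is not expected to cause comparable motor suppression at 300 mg/kg, and similar entry times before the shock would help confirm that.

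Scores should therefore track retention reasonably well in shams, water-treated amyloid rats and polysaccharide-treated rats. Shams should wait a long time, amyloid rats should enter sooner if the lesion works, and any polysaccharide benefit should lengthen the delay. The haloperidol group's score will overstate its retention, possibly matching or exceeding shams despite poor memory, and should not be read as protection. Training and testing should take place before the daily dose, or preferably after a washout, with open-field and bar tests confirming normal movement. Unshocked haloperidol-treated rats would show directly how much delay the drug produces without any shock memory.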